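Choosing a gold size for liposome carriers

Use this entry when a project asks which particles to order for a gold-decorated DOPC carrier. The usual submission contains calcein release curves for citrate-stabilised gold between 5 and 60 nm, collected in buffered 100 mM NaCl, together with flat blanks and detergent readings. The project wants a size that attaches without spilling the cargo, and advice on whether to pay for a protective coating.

Do not choose until you have repeated the measurements in sucrose. Gold that empties vesicles in saline can bind with negligible release in low salt. Flat blanks cannot reveal this joint effect, so the submitted curves could make you discard a usable size.

1. Load one vesicle batch with 50 mM calcein in 3 mM citrate. Remove free dye by size exclusion into buffered sucrose, so that the stock brings no added NaCl.
2. Match sucrose and NaCl media to the measured internal osmolarity, with identical buffer and pH. This avoids confusing osmotic stress with salt effects. Sucrose at 500 mM has over twice the osmolarity of 100 mM NaCl.
3. Record time courses with and without each candidate in both media, at a fixed particle-to-lipid ratio. This is the deciding comparison. Direct evidence for salt dependence is limited to 10 nm gold at 100 mM NaCl, so test every size.
4. Repeat without either osmolyte, including a blank for osmotic leakage, to check that sucrose is not protecting the membrane.
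5. Lyse with Triton to define complete release. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), where F is the sample reading and Fblank comes from the same medium. Mix gold with free calcein to check for quenching.
6. Assess binding and aggregation in each medium by electron microscopy, light scattering and the plasmon peak, because a sealed vesicle may simply carry no gold. On roughly 180 nm vesicles in low salt, expect 5–10 nm particles to cluster, 25–35 nm particles to be partly wrapped, and 50–60 nm particles rarely to bind.
7. Choose a size that binds and preserves cargo in the intended medium. Leakage confined to saline need not justify a coating for low-salt use, but it matters under physiological conditions. Coated particles and protein-containing media require fresh tests.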